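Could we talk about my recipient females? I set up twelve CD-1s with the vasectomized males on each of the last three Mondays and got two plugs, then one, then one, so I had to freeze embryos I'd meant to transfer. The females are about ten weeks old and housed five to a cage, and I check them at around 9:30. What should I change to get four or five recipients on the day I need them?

Pick females in proestrus or estrus, since your 11% plug rate is about what unselected, group-housed females give.

1. Screen 30 to 40 on Monday afternoon and pair the ten to twelve with swollen, pink, moist vaginal openings, one per male. Roughly half should plug.
2. If your pool is smaller, add soiled male bedding on Friday so that estrus peaks on Monday night.
3. Check by 7:30 or 8:00 with a probe, because plugs can fall out or sit deep.
4. Keep males singly housed, bring the females to them, and replace any that repeatedly fail with estrous females.

If you're still short, set up again that evening, culture the embryos overnight, and transfer two-cells into the oviducts of the newly plugged females.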